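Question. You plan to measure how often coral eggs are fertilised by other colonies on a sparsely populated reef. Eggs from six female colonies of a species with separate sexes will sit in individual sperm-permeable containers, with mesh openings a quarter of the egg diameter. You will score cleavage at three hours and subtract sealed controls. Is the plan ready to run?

Model answer. Stray embryos might seem a risk, but they cannot pass such fine mesh.

More importantly, a whole remainder is credited to one source. That overstates the source whenever a second contributor escapes the correction. Sequencing reads left after removing mammalian matches, for example, overstate bacterial DNA because host repeats remain.

In hermaphroditic corals, the second contributor is the parent's own sperm. Selfing can start hours late and explain a few percent fertilisation despite negative controls, so only offspring genotypes establish the source. But this requires a mother that makes sperm, and these donors are female.

Any fertilising sperm must therefore come from another colony. Run the plan as written: score at three hours, subtract the controls and report the result as outcrossing, without paternity testing.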